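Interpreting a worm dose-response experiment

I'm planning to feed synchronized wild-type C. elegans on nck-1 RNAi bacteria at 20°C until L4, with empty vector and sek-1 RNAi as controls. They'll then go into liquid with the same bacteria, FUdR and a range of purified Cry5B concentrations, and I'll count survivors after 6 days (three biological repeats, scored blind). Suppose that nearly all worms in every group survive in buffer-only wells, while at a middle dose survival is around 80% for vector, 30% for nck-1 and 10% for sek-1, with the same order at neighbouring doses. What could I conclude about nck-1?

My first question is whether nck-1 knockdown simply makes worms too frail to last six days in liquid with FUdR. To explain a fall from 80% to 30%, that frailty would have to be substantial, yet nearly all survive in buffer. The extra deaths therefore depend on toxin. The same ordering at neighbouring doses supports a real shift in sensitivity, and sek-1 shows that the assay detects a known defence defect.

I also wonder whether these worms would succumb more readily to any insult. Buffer survival can't exclude that, but it would only limit a claim of specificity and leave the Cry5B result intact. An unrelated stress, such as copper or high salt, would address it.

I would conclude that nck-1 is needed for normal protection against Cry5B, since its knockdown makes worms hypersensitive without appreciably reducing baseline survival. The effect is smaller than that of sek-1 RNAi under these conditions, although knockdown efficiencies may differ, so I wouldn't rank the genes' importance or place them in one pathway. I would express the shift as an LC50 ratio, then use an nck-1 mutant to confirm it and begin testing whether it acts independently of p38 signalling.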